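Transduction calling is meant to count how often a mobile DNA element drags flanking sequence to a new place in the genome. Pipelines commonly insist on a segment long enough to map uniquely. Real segments can be under a dozen bases, so the event appears rarer than it is.

Sorting bacteria with a sugar-binding protein is meant to reveal which species it recognises. Insisting that each species also show up in the unsorted sample removes scarce binders that only sorting brings into view. In both cases, a limit of the method can pass for a fact of biology.

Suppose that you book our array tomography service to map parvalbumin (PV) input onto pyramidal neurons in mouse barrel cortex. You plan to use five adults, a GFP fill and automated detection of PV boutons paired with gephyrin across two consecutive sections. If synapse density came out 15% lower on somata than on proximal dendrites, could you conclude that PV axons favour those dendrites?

Both densities would count only the survivors of a fixed cutoff, and unequal survival can manufacture a difference. Requiring gephyrin resembles requiring detection in the unsorted sample, while your two-section rule resembles the minimum length. Gephyrin goes undetected at a fifth to a third of somatic PV synapses, compared with a tenth or so on dendrites. That alone lowers the ratio by about 10–25%, and the size rule probably adds to it. Equal densities could produce your result.

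We therefore advise against requiring gephyrin for this comparison. Ask us for VGAT and GABA-A receptor α1, and score VGAT-containing PV boutons within 0.15 µm of α1 on the cell surface. Vary the thresholds, and report total contacts beside receptor-confirmed ones. Measure missed synapses in each compartment on an independently identified subset, preferably by electron microscopy. Claim a preference only if it remains after you subtract chance pairings and divide each count by its compartment's detection rate.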